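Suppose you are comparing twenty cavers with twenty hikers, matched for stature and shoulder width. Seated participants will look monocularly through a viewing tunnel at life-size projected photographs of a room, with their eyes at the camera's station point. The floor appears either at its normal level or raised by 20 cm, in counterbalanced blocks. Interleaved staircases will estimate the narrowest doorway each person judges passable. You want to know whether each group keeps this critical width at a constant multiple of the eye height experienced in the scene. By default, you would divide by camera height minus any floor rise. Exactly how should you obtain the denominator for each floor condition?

Your staircases register the depicted width at which a person switches from "passable" to "impassable". If that judgment is scaled to eye height, it depends both on the multiple the person uses and on how far above the floor their eye level seems to meet the doorway. A change in either produces the same change in threshold.

Camera height minus floor rise gives the geometrically correct height. Viewing from the station point removes perspective distortion, while monocular viewing and the tunnel suppress cues to the screen and the real floor. Matching handles body size, and counterbalancing handles order. None of these, however, ensures that apparent eye level coincides with the camera's horizon. It depends on gravitational and bodily signals as well as visible structure, and raising the floor changes that structure. Cavers might also weight those sources differently from hikers.

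The possible error is large enough to matter. With an illustrative camera height of 160 cm, the raised floor predicts a 12.5% fall in critical width. But at a doorway 4 m away, an upward shift in apparent eye level of just one degree adds 7 cm, cancelling about a third of the manipulation. Someone keeping a perfectly constant multiple would then appear to change it by 5%. I can only guess whether such a shift will occur, but the width thresholds alone could not distinguish it from the group difference you are seeking.

The default therefore risks mistaking a shift in perceived eye level for a failure of scaling, so measure the denominator for each participant in each floor condition. Within each block, using the same viewing arrangement, have them set a marker in the plane of the doorway to apparent eye level several times, starting alternately above and below. Convert the mean setting to scene height above that condition's visible floor, and divide that person's critical width by it.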